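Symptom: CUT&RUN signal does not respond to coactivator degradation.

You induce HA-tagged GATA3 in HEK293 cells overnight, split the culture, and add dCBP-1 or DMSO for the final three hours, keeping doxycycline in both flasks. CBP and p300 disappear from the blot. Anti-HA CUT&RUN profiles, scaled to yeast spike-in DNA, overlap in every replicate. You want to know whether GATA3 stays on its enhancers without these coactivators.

Possible cause: The treated cells may contain more GATA3. Even a few hours of CBP/p300 degradation can boost a doxycycline-driven transgene, and the extra molecules can make up for weaker binding. Yeast DNA corrects for sample recovery and sequencing depth, so it leaves this difference untouched. Evidence for the boost comes from one cell line, and the masking is inferred, so check your own cells.

Check: Quantify nuclear HA-GATA3 by immunoblot in both conditions, following your CUT&RUN schedule exactly.

Remedy: If the amounts differ, induce the two arms in separate flasks. Keep the DMSO arm at its current dose, run a doxycycline series with degrader, and choose the dose that gives equal nuclear protein. Repeat CUT&RUN at those doses, confirming the match and the depletion in that batch. Examine enhancers that were rich in p300 before induction separately from the rest. Do not divide existing tracks by band intensity, because binding can saturate or be cooperative.

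Interpretation: Signal that persists at equal protein indicates that CBP/p300 is largely dispensable for retention over those three hours.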